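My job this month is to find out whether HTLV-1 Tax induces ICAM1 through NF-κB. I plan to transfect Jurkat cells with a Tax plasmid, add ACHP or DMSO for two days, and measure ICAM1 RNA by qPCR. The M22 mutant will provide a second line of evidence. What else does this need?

NF-κB activity stabilizes Tax, and both ACHP and M22 leave Jurkat cells with less Tax protein, even with an NF-κB-independent promoter and near-normal mRNA. My two tests could therefore agree just because Tax is scarce. Labs differ on this, so I'll blot Tax from the cultures I harvest for RNA.

If it drops, my first attempt at a fix will be titrating wild-type plasmid down in untreated cells, holding total DNA constant, and plotting ICAM1 induction against Tax protein. I'll argue for an additional NF-κB role only if my test samples fall well below that curve.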